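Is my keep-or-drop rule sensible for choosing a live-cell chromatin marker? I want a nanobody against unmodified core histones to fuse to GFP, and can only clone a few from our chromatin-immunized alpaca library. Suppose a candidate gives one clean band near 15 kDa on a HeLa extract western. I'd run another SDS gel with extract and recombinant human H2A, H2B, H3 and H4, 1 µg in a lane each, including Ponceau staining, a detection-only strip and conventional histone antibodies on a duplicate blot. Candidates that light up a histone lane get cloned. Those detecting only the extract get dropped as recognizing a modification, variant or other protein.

A clean band near 15 kDa fits a core histone, and 1 µg of recombinant protein is ample for a binder that already detects its target in extract. Ponceau staining and the conventional antibodies would expose poor transfer or degraded protein, while the detection-only strip would expose background from the detection reagents. A positive histone lane is therefore good evidence of binding without modifications. The difficulty lies in interpreting a negative.

Testing purified proteins one per lane works for antibodies whose epitope lies within a single polypeptide, as it does for those raised against histone peptides. This alpaca saw chromatin, in which H2A is folded together with H2B, and H3 with H4. Nanobodies also often recognize folded surfaces. Some candidates could therefore require two unmodified histones at once, for example at the acidic patch formed by H2A and H2B.

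The extract western might seem to exclude such binders, since SDS separates the partners. However, H2A and H2B are abundant and run very close together, and proteins can partly refold as SDS is removed during transfer and washing. Where their bands overlap, a paired epitope could reform on the membrane and give one clean band. That cannot happen in a lane containing only one histone. H3 and H4 resolve further apart, making the same event less likely for them.

An extract-only result could thus mean a modification, a variant, another protein or a histone dimer. How often the last occurs is uncertain, but such a binder could be an excellent live-cell marker, because it recognizes the folded form present in chromatin. The present rule would discard it with every control looking correct.

The rule should be amended by adding one lane to the same gel, containing all four recombinant histones mixed at 1 µg each, which restores the neighbours present in the extract. Candidates that detect either a single histone or the mixture get cloned, with a mixture-only signal read as a probable shared epitope. Those that detect the extract but none of the recombinant lanes get dropped.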